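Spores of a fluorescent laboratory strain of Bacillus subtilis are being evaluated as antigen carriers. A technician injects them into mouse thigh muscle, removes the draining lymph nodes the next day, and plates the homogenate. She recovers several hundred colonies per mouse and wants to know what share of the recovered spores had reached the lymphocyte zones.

Spores drain toward the node and settle in attached tissue (A), capsule or subcapsular sinus (S), B-cell zones (B) or T-cell zones (T). Homogenization pools them, so colonies reflect A + S + B + T. Hundreds can therefore grow when B + T is zero.

The desired share, (B + T)/(A + S + B + T), requires observing each term. Section untrimmed nodes from additional mice, stain B220 and CD3, and count intact spores by location over entire sections, including margins. Calculate the share per mouse, and keep plating in parallel, because fluorescence does not establish viability.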